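Efflux assays measure how fast a transporter clears a compound from cells. With OCT1, an outside substrate expected to stimulate clearance can hinder it, possibly by entering the cell and occupying the transporter from within.

Plate assays test whether bacteria induce fungal pigment from a distance. Richer agar grows more fungus but shows less colour, possibly because the inducer is spread among more cells. Both suggest extra demand on a fixed supply.

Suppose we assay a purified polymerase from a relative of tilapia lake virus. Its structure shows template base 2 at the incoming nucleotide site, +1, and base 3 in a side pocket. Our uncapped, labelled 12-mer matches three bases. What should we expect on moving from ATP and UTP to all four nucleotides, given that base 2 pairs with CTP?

The fuller mix brings another claimant to one site, which can exclude a weak occupant. Here +1 corresponds to the transporter or inducer, and CTP to the added demand. In the tilapia enzyme, primers pairing beyond +1 work weakly until CTP is added, then fail, probably through competition. Suspect the same here, and check before declaring the enzyme unable to elongate.

1. Choose the overlap by template position rather than stability, starting with two matches.
2. Compare two and three matches with ATP and UTP, then with CTP added, then with all four.
3. If the three-match product vanishes instead of lengthening, use the shorter overlap, even if no unprimed RNA appears.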